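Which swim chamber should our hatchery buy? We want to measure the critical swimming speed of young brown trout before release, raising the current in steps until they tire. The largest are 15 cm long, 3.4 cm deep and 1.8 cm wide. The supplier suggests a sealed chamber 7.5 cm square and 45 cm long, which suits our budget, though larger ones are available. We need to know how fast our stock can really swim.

Buy one about 16 cm square, with at least 60 cm, or four body lengths, between the screens.

Your largest trout's cross-section is A = π × depth × width / 4 = 4.8 cm², which blocks 8.5% of the suggested chamber. That passes the traditional 10% rule, yet at such blockage critical speed can read a fifth to a quarter low. Water probably speeds up unevenly around the body, while confined fish resort to quicker tail beats and bursts, even with the tail well clear of the walls. The usual solid-blocking correction wins back only around a fifth of the loss.

Calculate the side as √(A/b), where b is the fraction blocked, and round up. For true speeds use b = 0.02, giving 16 cm. If money is short, stay below 0.05, which means at least 10 cm.

The 5% ceiling is only a precaution, and the guidance rests on juvenile grass carp. To check a smaller chamber for trout, swim size-matched fish in it and in one near 2%, calibrating each and keeping the steps and fatigue criteria identical.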